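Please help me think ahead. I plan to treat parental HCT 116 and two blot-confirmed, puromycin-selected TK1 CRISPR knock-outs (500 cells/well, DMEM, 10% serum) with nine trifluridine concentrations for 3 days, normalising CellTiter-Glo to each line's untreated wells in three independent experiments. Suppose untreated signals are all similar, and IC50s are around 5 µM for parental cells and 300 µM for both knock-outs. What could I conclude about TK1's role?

A roughly 60-fold rise in IC50 in both knock-outs points to TK1 being needed for normal trifluridine sensitivity. That fits its job of phosphorylating the drug, the first step towards incorporation into DNA.

Slow growth could mimic resistance, since cells that replicate less DNA in three days incorporate less drug and show less growth inhibition. To account for a shift this large, though, the clones would have to be barely cycling. HCT 116 cells normally double roughly three to four times over such an assay, so those clones would finish with several-fold lower untreated signals. Yours start from equal numbers and finish with similar signals, and small differences in doubling time or S-phase fraction would not plausibly give 60-fold resistance. Agreement between two knock-outs also makes a clonal quirk unlikely.

The straightforward reading holds: TK1 is a major determinant of trifluridine sensitivity in HCT 116 cells, and losing it confers strong resistance, consistent with failure to activate the drug, while leaving growth in this medium largely intact.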